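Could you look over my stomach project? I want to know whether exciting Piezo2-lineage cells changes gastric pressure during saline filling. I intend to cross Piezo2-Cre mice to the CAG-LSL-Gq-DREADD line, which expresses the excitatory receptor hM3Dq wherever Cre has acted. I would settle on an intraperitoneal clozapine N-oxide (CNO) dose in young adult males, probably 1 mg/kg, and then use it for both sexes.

Find each sex's dose separately. When Piezo2-Cre is crossed to a different line, RC::L-hM3Dq, young adult males tolerate 1–3 mg/kg CNO, but females die, and their breathing becomes labored above roughly 0.01 mg/kg. If your line behaves likewise, your plan would kill the females.

Get approval for a pilot in both sexes, including a Cre-negative control, breathing monitoring and humane endpoints. Begin far below 0.01 mg/kg, one mouse at a time, stepping upward while breathing remains normal. Accept only a dose that is tolerated and works. If breathing becomes labored, stop, try confining expression to the stomach, and pilot again.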